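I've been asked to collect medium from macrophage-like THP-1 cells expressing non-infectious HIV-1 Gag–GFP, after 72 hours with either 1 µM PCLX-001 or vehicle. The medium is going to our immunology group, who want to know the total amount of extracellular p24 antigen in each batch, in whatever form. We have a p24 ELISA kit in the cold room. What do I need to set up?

This drug and these cells make me pause. Blocking myristoylation here roughly triples supernatant p24 while particle release becomes undetectable. ELISA counts soluble and particle-associated antigen together, so it would mislead anyone reading it as a measure of budding. For that question I would pellet through 20% sucrose and blot for Gag.

But the immunologists want total extracellular antigen. Both pools belong in that number, and if the treated medium contains more p24, that is exactly what they need to know. Pelleting would throw away part of what I've been asked to measure.

So the kit is all I need. I'll collect the medium, clear out cells and debris, and follow the kit's sample preparation, including its lysis step. I'll run duplicates at a couple of dilutions so that both conditions fall on the standard curve, with fresh medium as a blank. Then I'll multiply each concentration by its dilution factor and the batch volume, and report the result as total extracellular p24.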